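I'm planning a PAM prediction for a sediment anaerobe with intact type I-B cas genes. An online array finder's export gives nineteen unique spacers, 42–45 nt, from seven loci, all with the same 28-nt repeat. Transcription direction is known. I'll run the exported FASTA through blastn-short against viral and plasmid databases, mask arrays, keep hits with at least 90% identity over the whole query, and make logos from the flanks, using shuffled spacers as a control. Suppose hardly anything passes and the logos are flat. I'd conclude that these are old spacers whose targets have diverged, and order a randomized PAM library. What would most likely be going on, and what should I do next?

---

Would old spacers explain the result? They could. Phages escape by mutation, and sediment viruses are poorly represented in databases. Nineteen spacers might give few hits even if all were recent. Could mixed orientation flatten the logos? That is unlikely, since transcription direction is known. Masking deals with matches to other arrays.

Are the queries really spacers, though? Type I-B spacers are usually in the middle to upper thirties in length, so 42 to 45 nt looks long. What does one repeat plus one spacer add up to? Here it is 70 to 73 nt. That also fits a 37-nt repeat, a length found in this subtype, with spacers of 33 to 36 nt.

Could the finder have cut in the wrong place? Seven loci share only nineteen unique spacers, so each probably offers few repeats to compare. Repeats also collect mutations as an array ages, especially the last copy. One degenerate end could shorten the consensus and leave repeat bases on every exported spacer. Getting the same 28-mer at all loci is somewhat reassuring, but it may just be the conserved core.

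What would nine stray bases do? A perfect target would match about 35 of 44 positions, or 80%, plus a few by chance. It would usually fail the filter. Any surviving hit would have its flank read from the wrong position on the affected side. Shuffled controls would reveal neither problem.

So I think misplaced repeat boundaries are the likeliest cause, though lengths alone cannot prove it. I would hold the library order. Align the oriented spacers by each end and look for nearly invariant columns, checking them against the raw arrays. Return those bases to the repeat, then rerun the search and logos. If the ends prove variable, or corrected spacers still find too little, the library is justified.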